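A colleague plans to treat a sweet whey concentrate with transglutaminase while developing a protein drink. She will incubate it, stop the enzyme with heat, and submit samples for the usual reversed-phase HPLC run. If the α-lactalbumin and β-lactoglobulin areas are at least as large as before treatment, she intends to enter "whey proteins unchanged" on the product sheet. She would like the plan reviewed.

Those areas cannot support that entry alone. In pasteurized skim milk given Activa YG, whey peaks can enlarge even as the monomer bands on a gel weaken with dose. This is unproven for whey concentrate, but the same check is the place to start. She should run equal loads of treated concentrate and identically heated, enzyme-free concentrate side by side on non-reducing SDS-PAGE. Approve the plan with that addition, and allow "unchanged" only if the treated whey bands are as strong as the control's.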